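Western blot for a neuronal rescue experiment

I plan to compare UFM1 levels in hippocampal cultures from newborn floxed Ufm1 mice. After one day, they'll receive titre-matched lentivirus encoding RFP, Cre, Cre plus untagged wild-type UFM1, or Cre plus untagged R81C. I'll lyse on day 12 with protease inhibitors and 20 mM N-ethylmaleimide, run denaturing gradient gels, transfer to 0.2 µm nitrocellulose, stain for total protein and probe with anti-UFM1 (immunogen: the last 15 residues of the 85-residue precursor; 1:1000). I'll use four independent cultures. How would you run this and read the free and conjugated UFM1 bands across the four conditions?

The comparison assumes that the antibody detects wild-type and mutant UFM1 equally. Its immunogen spans residues 71–85, which include Arg81. Replacing that charged residue with cysteine, which N-ethylmaleimide will then alkylate, could substantially weaken or abolish binding. A polyclonal serum might retain some recognition, but a peptide this short offers few alternative epitopes. Even a twofold loss would resemble a meaningful biological defect, and matching viral titres does not correct it.

The same region is also processed. Maturation removes residues 84–85, and conjugation joins Gly83 to a substrate lysine, so precursor, free and conjugated UFM1 may be detected unequally. This matters less when comparing the same wild-type band between lanes, but it means that a conjugated-to-free ratio cannot be assumed to cancel the mutation's effect.

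RFP cultures should show free UFM1 near 9 kDa and, if the antibody recognises them, higher conjugate bands. Genuine bands should fade with Cre and return with wild-type rescue, while undiminished bands are probably nonspecific. In the R81C lane, both free and conjugated signals are likely to under-report the protein present. A faint lane therefore cannot establish poor expression, instability or defective conjugation, even though a real conjugation defect may coexist.

The blot should be run with an antibody whose epitope lies away from the C terminus, validated on equal dilution series of purified mature wild-type and R81C protein treated with N-ethylmaleimide. Identical small N-terminal tags on both rescue constructs are an alternative. Keep the planned lysis and membrane, avoid running off or over-transferring free UFM1, and normalise unsaturated bands to total protein within each culture. Use a consistent reducing treatment, with a parallel nonreducing gel if enzyme thioesters are of interest. Once equal detection is established, fewer conjugates despite comparable free R81C would support impaired conjugation.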